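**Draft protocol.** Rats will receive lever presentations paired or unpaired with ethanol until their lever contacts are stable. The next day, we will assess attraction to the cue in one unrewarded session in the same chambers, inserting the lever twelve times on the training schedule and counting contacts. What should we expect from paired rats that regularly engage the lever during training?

**Comments.** A lone test invites the question of whether it comes too soon. Where animals must acquire an action on unfamiliar equipment, their first session can understate what a cue means to them. Thus nose-poking for an ethanol cue may emerge only in some later tests, and only in lever-engaging rats, even after brief habituation. The cause is unsettled and laboratories differ, so users of that assay should check the timing across about four daily tests.

That delay, however, requires a new response, and this protocol has none. The equipment is familiar and lever contact is already established. Expect these rats to contact the lever from the opening trials, more than unpaired rats, possibly declining as ethanol fails to arrive.

1. Run the single session as drafted.
2. Compare contacts between paired and unpaired groups.
3. Report the result as attraction to the cue.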